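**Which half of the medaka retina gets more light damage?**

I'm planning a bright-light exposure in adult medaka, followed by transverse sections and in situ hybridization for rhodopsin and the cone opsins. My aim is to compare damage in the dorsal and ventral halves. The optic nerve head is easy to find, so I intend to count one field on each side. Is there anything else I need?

**Best answer:** You need the midpoint of the traced retinal arc. In pigmented adult zebrafish after diffuse light, fields beside the ventrally placed nerve show exclusively dorsal rod loss, while the central lesion lies mainly ventral to that midpoint.

That doesn't establish a reversal in medaka. To check yours, mark rod borders once at a fixed signal threshold, calculate extents from both nerve and midpoint, and see whether the worse side switches. For your comparison of halves, give each subtype's reach from the midpoint as a percentage of half the margin-to-margin length.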